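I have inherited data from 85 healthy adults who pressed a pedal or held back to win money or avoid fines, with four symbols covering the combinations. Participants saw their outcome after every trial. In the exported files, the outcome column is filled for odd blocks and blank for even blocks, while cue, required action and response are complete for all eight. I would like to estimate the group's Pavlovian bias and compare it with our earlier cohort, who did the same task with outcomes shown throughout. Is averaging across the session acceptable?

The usual approach is to pool all blocks, and its weakness is that it can hide a difference between blocks with and without feedback. When people cannot see outcomes, they may respond less to loss cues in particular, whether from caution or a reduced sense of control. That can raise measured bias despite better accuracy and distort a comparison with a cohort that always received feedback.

Your participants, though, saw an outcome after every trial. The blanks exist only in the export and could not have influenced their behavior. Go ahead and pool.

1. Score each trial by comparing the response with the required action. You do not need the outcome column for this, so keep the even blocks.
2. Apply the same exclusion rules to both cohorts, then find each person's proportion correct for the four symbols over the whole session.
3. Obtain individual bias scores as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Values above zero indicate more pedal pressing for possible wins than for possible fines.
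4. Estimate each cohort's mean and the difference between them, with confidence intervals. Welch's t test is suitable for comparing the two independent groups.
5. Show the four condition means, overall accuracy, and go minus nogo accuracy, so readers can see where any difference comes from.
6. If many people are near ceiling, confirm the comparison with a trial-level logistic mixed model of correct ~ action × valence × cohort. Include participant intercepts and, where estimable, slopes for action, valence and their interaction. Add centered block number and its interactions if you also want the time course.

The missing entries would matter for a reinforcement-learning model, which needs the outcome of each trial to update its values. For the accuracy-based comparison you describe, the files contain everything required, and the session average is appropriate.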